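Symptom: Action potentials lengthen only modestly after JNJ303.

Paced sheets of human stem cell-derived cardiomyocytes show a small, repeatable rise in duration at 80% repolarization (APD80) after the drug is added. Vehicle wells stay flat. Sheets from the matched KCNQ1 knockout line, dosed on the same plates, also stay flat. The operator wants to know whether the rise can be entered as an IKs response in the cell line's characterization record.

Likely cause: The drug is blocking IKs, as intended. A modest response is normal because IKr carries much of the repolarizing load in unstimulated cells.

Reasoning: Prolongation becomes misleading when a compound lengthens the action potential without acting on its advertised channel. Adult zebrafish ventricle is such a case, since JNJ303 hardly inhibits zebrafish Kv7.1/KCNE1 at 10 µM but still increases APD80. There, an IKs claim needs evidence of slower late repolarization and a larger response during IKr block, and JNJ303 shows no clear sign of either.

Here the knockout answers the question. KCNQ1 encodes Kv7.1, the pore of the IKs channel. An effect on an unrelated target should survive its deletion, and this effect disappears. That also fits the drug's high potency on human channels.

Action: Calculate 100 × (treated APD80 − baseline APD80)/baseline APD80 for every sheet, and subtract the average vehicle value. Enter the result as prolongation due to IKs block, along with its uncertainty, the dose, the temperature and the pacing rate. No further attribution experiments are needed.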